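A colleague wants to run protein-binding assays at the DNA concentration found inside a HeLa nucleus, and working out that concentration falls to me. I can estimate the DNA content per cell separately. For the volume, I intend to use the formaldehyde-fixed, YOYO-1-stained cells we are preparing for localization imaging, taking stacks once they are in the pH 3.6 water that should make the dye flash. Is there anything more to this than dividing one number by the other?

My denominator would be wrong. Sudden acidified water takes about 40% off nuclear volume despite fixation, so I'd overstate the concentration roughly 1.7-fold. Gradual acidification distorts much less.

I'll seal the cells in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose, then allow three to five hours to approach pH 3.7. Localizations should improve too, possibly because oxygen is removed. Since my colleague needs an absolute figure, I'll compare confocal volumes of the same nuclei in plain PBS and after acidification before doing the division.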